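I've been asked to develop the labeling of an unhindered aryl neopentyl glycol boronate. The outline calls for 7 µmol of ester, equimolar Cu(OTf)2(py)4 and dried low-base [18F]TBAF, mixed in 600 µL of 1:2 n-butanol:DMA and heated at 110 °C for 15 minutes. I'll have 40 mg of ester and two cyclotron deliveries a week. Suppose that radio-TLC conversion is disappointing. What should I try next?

The outline treats a reaction of several stages as a single mixing event. If an early stage needs a head start, it won't get one. Pushing up a concentration might then improve matters just enough to convince me that concentration was the trouble all along.

My candidate for that early stage is copper binding fluoride. With pinacol esters, giving those two time together can about double low-loading conversion, probably by making transmetalation easier. This rests on a single substrate, and mine carries a different diol, so it is only a lead. Still, if I simply add more ester, I could use up my 40 mg and write an inflated requirement into the method.

So I'll hold the loading at 7 µmol and try pre-stirring first. The dried fluoride goes into 200 µL n-butanol, followed by 4.9 mg of copper complex in 100 µL DMA. They get 5 minutes of stirring at room temperature before I add the ester in 300 µL DMA and heat. I'll pair this with the original method on each delivery, and if it wins consistently, I'll keep the pre-stir in every later loading experiment.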